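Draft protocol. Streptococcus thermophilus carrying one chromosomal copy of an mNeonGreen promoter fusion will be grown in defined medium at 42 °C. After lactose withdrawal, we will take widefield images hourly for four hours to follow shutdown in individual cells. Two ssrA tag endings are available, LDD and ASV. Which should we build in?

Comments. These tags owe their reputations to E. coli. In a new host, a tag can remove much more signal during growth than its half-life would imply. If ASV does that here, cells will look switched off while they still have lactose.

In S. pyogenes, ASV makes single-copy mNeonGreen almost invisible, and nobody knows why. LDD, supposedly stable, stays visible yet loses about half its signal three hours after translation stops. I favour LDD, although your species needs its own test.

1. Put each ending on the species' own full ssrA tag, with untagged and promoterless controls at the same site.
2. Image growing cells at 100× and about 300 ms. Reject any tag that doesn't clearly exceed the promoterless control.
3. Block translation, alongside a water control, and measure fluorescence hourly.
4. Keep the mildest visible tag that fades enough within four hours.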